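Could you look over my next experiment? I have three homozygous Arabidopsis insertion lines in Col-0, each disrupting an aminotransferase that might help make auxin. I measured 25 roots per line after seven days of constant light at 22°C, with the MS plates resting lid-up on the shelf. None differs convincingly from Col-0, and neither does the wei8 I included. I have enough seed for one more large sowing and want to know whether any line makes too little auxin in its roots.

Stand the next plates vertically, and give them three days of darkness followed by four days of continuous light. This combination can turn the mild wei8 phenotype into severe loss of root direction and meristem degeneration, defects usually associated with wei8 tar2. Changing only the lighting reveals much less. Your first sowing missed a known auxin-deficient mutant, so it cannot clear your insertions.

Because candidate seed is scarce, run the following procedure with Col-0 and wei8 first. That also tells you how strong and frequent the defects are in your chamber, which matters because the evidence is largely one laboratory's pictures of wei8.

Prepare replicate plates of MS with 1% sucrose and about 1% agar. Place the genotypes in one row on the surface of every plate. Chill for three days at 4°C and illuminate for two hours. Wrap the plates in foil and stand them on edge at 22°C. Unwrap them after three days and leave them upright under constant light for four more.

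Take photographs before touching any seedling. Trace each root's length, then divide the vertical drop from base to tip by that length. This vertical growth index falls from one as roots wander. Next, collect confocal images of tips stained with propidium iodide, measure the meristems and calculate the proportion that have degenerated.

Commit your insertion seed, again alongside both controls, once Col-0 grows down with organized tips and wei8 is plainly defective. Otherwise, test orientations and light schedules to find the best separation.

A degenerating line need not carry a second mutation. It does need confirmation by rescue or auxin measurement, because transport and signaling mutants can resemble it. Harvest under the conditions that revealed the defect. A normal line could still respond differently from wei8 or be affected in another tissue or stage. Label every figure with orientation and light history, and use your first sowing to illustrate baseline growth.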